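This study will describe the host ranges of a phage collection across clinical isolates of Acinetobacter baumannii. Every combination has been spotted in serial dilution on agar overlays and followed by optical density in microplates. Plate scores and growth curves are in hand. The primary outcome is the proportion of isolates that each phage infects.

Combinations lacking discrete plaques, including those with clearing, will remain unclassified, because both overlays and growth curves can miss replication. Each will be cultured in triplicate broths with about 10^4 PFU/ml phage for three days, with daily 1:100 transfers. Daily filtrates will be titred on a separate strain on which that phage plaques. Two transfers reduce the input to about 1 PFU/ml, so titres staying detectable and well above carryover will count as replication, provided known-host, phage-only and bacteria-only controls behave properly. Disappearance will count as "no infection detected". Overlay and broth proportions will be reported separately.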